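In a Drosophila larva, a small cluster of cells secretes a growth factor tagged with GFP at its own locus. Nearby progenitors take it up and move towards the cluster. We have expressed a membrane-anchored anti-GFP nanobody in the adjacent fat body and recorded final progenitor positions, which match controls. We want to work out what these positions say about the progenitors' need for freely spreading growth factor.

Position depends on supply, and supply equals what would normally arrive minus what is intercepted. Normal positions therefore follow either from no interception or from enough ligand remaining, even when spreading is essential. Tag compatibility cannot exclude the first case, because a nanobody can capture one ligand and miss another.

So measure both steps. Look for trap-dependent GFP on the fat body. If none appears, express the ligand-binding receptor isoform there and check again. Then compare uptake in correctly positioned, stage-matched progenitors against controls. Since interception can be partial, many may still arrive.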